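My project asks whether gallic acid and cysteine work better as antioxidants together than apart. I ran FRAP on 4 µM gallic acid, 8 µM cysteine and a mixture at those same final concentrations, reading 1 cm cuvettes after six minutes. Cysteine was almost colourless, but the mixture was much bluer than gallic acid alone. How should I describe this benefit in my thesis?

Describe it as FRAP interference, because it establishes no biological benefit. Twofold cysteine roughly doubles gallic acid's reading, and can push caffeic acid's towards fivefold. The mechanism is unsettled, and assuming each thiol recycles one or two electrons usually predicts too little.

Repeat all three solutions with CUPRAC, where the mixture should land within about 5% of the sum. To isolate gallic acid in FRAP, pretreat with mercury(II) acetate at 2.5 equivalents per cysteine, here 20 µM final. The extra blue should disappear. Mercury's high toxicity makes those solutions hazardous waste.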